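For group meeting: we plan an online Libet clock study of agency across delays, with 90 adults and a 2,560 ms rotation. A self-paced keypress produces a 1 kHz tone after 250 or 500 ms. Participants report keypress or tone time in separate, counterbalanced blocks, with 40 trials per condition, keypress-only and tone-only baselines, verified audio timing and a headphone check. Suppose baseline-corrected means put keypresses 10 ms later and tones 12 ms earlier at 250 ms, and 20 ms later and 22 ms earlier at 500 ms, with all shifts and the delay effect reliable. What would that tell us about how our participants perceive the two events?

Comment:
We would be tempted to call this intentional binding that strengthens with delay, so let's see what else could produce those four means. Audio lag is a poor candidate, because timing is verified and a constant lag subtracts out with the tone baseline. A habit of reading the clock hand ahead or behind cancels similarly. Practice and fatigue should be spread across conditions by counterbalancing, and neither obviously pulls two judgments in opposite directions.

The proportions are harder to dismiss. The keypress shifts are 4% of the interval at both delays, and the tone shifts are between 4% and 5%. Suppose our unsupervised participants occasionally lose track of the block and report the other event. Each such trial moves a keypress report later, or a tone report earlier, by the whole delay. Just one or two slips in 40 trials would give roughly 10 ms at 250 and 20 ms at 500, with perception entirely unchanged. Our baselines cannot remove this, since they contain no second event to report by mistake. Nor does reliability help, because 90 people can make a small systematic error very reliable.

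Real attraction could also grow with the interval, but the two accounts predict different trial distributions. A general perceptual shift should move the main peak of responses. Slips should leave that peak at baseline and add a small cluster at the other event's time. At 500 ms, that cluster would sit about 70 degrees around the clock, which should stand clear of ordinary scatter, although at 250 ms it may blur into the tail.

Our reading, then, is that these means would show reports moving together without establishing that the events feel closer. Slips are only a possibility, but they fit well enough that we can be confident the means alone cannot decide. We should preregister a trial-level mixture analysis allowing for wrong-event reports, and claim binding only if the main peak still moves.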